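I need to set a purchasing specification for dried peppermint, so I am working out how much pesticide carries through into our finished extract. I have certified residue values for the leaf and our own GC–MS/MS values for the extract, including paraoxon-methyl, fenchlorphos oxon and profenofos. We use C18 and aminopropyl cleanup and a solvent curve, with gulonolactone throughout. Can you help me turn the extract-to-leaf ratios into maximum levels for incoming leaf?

Your maximum leaf level is the extract limit divided by the extract-to-leaf concentration ratio. If the extract reads half its true value, your specification will be twice as lenient as it should be.

That can happen with paraoxon-methyl and fenchlorphos oxon. People expect oxons to read high in matrix, but these two can read about half against solvent standards even with gulonolactone in both. The protectant may actually bring about the loss when herbal matrix is present. This explanation is unproven and may not apply to peppermint, so I would proceed as follows.

1. Check your cleanup using the peppermint extract itself. Start with ethyl acetate elution from the aminopropyl cartridge. Switching to PSA risks losing more than half of all three compounds, and bare silica can trap polar metabolites.
2. At matching concentrations spanning the extract limit, make solvent standards (A), extracts spiked after cleanup (B) and samples spiked before extraction (C). Run each in triplicate with gulonolactone and again without it. This pairing matters most.
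3. Subtract the unspiked signals. Work out B/A − 1 for the matrix effect, C/B for preparation recovery and R = C/A for apparent recovery. Address low B/A through calibration or protectant, and low C/B through preparation.
4. Accept each analyte only at R of 70–120% with RSD of 20% or less. Recheck the whole panel after any protectant change, since profenofos may get worse without it.
5. For failures, try a separate injection without protectant, standards in blank peppermint extract, or standard addition. Prove the fix on a fresh spike at the limit.
6. Remeasure the extracts, recalculate the ratios and set your leaf levels, allowing for batch variation.

Until then, regard failing analytes as not quantifiable, with measured/R serving only for planning. Before you have R, provisionally double just the two named oxons, and hold any extract in which either reads above about half its limit.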